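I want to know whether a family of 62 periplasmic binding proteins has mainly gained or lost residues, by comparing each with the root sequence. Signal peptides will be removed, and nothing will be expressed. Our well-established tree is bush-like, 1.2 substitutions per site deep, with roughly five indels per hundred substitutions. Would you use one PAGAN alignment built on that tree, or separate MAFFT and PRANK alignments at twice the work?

Every one of your measurements is taken against a single inferred reference. A method can be good nearly everywhere and poor at that reference, and then its error enters every comparison without averaging out.

Your reference is the root, which is just where PAGAN responds badly to being told the truth. For divergent, gap-rich bushes, supplying the correct tree improves most of its ancestors and considerably worsens the most ancient. Why is an open question, and real proteins may not behave exactly like the simulated ones behind this advice. Most aligners also make ancestors too long, probably because residues that belong together are left in different columns. Each spurious root residue would look like a loss in the descendants that lack it, pushing you towards a story of shrinkage.

Take the second route. Use MAFFT L-INS-i (`--localpair --maxiterate 1000`) if the proteins align as one block, or E-INS-i (`--genafpair --maxiterate 1000`) if there are several. These give the most accurate roots. Run PRANK with your tree, because it benefits at all depths and best balances insertion errors against deletion errors. Leave both alignments untrimmed, and infer the ancestors on your established tree, with marginal reconstruction and likelihood-based indels. Count gains and losses against each root separately, and report a direction only if the two counts agree on it.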